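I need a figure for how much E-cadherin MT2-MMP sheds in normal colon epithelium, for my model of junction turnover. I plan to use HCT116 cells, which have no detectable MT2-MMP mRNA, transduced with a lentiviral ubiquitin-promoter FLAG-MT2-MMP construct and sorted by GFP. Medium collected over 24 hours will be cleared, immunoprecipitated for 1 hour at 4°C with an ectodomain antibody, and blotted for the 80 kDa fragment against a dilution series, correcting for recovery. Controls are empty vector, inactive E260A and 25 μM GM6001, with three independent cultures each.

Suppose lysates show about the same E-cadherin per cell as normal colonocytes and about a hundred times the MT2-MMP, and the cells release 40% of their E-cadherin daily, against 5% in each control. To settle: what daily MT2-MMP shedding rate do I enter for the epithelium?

MT2-MMP is anchored in the membrane and cuts E-cadherin that it meets there. The rate depends on how much active enzyme reaches the surface, how much is held by TIMP inhibitors, and whether it has access to E-cadherin in junctions. It is therefore a property of a particular cell at a particular enzyme level.

The experiment itself is well controlled. Empty vector, E260A and GM6001 all give 5%, so the extra 35 percentage points a day can be attributed to MT2-MMP activity, acting directly or through another protease. But that figure belongs to cells with about a hundred times the normal amount of enzyme. Matching the E-cadherin content does not make up for this.

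Could I divide by a hundred and enter roughly 0.35% a day? That would require shedding to be proportional to total enzyme over the whole range, and I have only one level. If the overexpressing cells are running short of accessible E-cadherin, or much of their enzyme is unprocessed or trapped inside, division would underestimate the normal rate. If excess enzyme overwhelms TIMPs or spills into membrane regions it normally avoids, division would overestimate it, and the normal contribution could be nearly zero. Either error could be large, and HCT116 cells also lack the organisation of normal polarised epithelium.

The useful measurement is the loss of shedding when endogenous MT2-MMP is removed from normal colon organoids or monolayers derived from them. I would compare knockout, control and rescue at native levels, collecting fragment from the basolateral side too. Titrating expression down in HCT116 would give a provisional estimate.

These data give me no rate to enter for the epithelium. I will record 35% a day as an overexpression result and leave the model parameter free, testing a wide range that includes zero until it is measured.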